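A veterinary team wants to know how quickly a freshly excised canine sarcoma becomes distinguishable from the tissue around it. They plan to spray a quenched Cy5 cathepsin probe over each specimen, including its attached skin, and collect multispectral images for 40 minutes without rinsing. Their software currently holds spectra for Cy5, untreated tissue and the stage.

**1. Why might this library exaggerate activity in healthy tissue?**

Intact probe still glows, and its spectrum can differ from that of activated probe. A single Cy5 entry counts most of that glow as activation. Subtracting the first frame cannot correct for spray that pools or drains afterward.

**2. What should the team record and calculate?**

Keeping settings identical, they should record each specimen's autofluorescence and the stage before spraying, intact probe on skin immediately afterward, and activated probe on tumor at its peak. After subtracting the matching autofluorescence from both probe spectra, they fit every image cube with nonnegative weights:

I = a·Activated + u·Intact + b·Tissue + s·Stage.

They then plot only a, summed over each region, minus its pre-probe value, per treated area.

**3. How can they tell whether it worked?**

The peak-normalized probe spectra should differ more than replicates do, skin should stay low in the activated channel, and an inhibitor should suppress the tumor's rise. The accuracy gained is unknown, so they should also fit without Intact and compare. Indistinguishable spectra call for one dye spectrum, baseline subtraction and an inhibitor control.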